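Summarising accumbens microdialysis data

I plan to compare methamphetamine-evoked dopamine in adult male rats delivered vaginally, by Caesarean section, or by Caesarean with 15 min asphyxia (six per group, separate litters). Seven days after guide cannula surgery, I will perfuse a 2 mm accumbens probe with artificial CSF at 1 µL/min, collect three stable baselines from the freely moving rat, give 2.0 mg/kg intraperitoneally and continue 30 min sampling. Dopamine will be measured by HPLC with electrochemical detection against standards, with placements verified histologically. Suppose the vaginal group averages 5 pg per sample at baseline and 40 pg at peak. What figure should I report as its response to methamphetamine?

I picture the rat a week after surgery, moving freely and settled enough to give three stable baselines. Then it is picked up, restrained and injected. That brief stress can raise accumbens dopamine, so I wonder how much of the peak belongs to the needle. Such rises are typically a few tens of percent and fade quickly, and a 30 minute sample dilutes them further. Even a generous 50% rise would add only 2.5 pg to a 35 pg increase. Handling would need to raise dopamine severalfold to alter the interpretation, and all three groups receive it anyway.

Over the following minutes, methamphetamine enters the terminals, displaces dopamine from vesicles and drives it out through the transporter. Release stays high for an hour or more, so half-hour samples will smooth the peak a little but capture it. An eightfold rise is credible at 2.0 mg/kg.

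Next I follow the dopamine to the probe. Only a fraction crosses the membrane, and that fraction varies between probes, so picograms in the vial are not the extracellular concentration. Dividing by each rat's own baseline largely cancels this variation. It could mislead if birth condition shifted the baseline itself, since the same 35 pg rise would look larger from a lower start, but your measurements against standards will show that directly.

I would report a peak of about 800% of baseline, meaning eightfold or a 700% increase, with the absolute values alongside: 5 to 40 pg per 30 µL sample, a rise of 35 pg, uncorrected for recovery. For the final figure, I would express each rat's samples relative to the mean of its three baselines and then average across rats, which may give slightly more or less than 800%. The groups can then be compared on that time course, with their baselines stated.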